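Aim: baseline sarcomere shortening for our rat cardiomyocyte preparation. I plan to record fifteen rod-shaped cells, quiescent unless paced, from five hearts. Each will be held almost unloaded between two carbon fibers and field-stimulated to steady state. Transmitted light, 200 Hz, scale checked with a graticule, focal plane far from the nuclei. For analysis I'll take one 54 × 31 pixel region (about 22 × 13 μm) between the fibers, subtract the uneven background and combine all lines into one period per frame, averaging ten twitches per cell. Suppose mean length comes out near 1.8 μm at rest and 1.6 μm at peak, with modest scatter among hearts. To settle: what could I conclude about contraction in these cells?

Your region covers about twelve sarcomeres in series, so the first question is whether it represents the cell. Sarcomeres can be distorted beside nuclei or where fibers attach, and those outside the fibers experience a different load. However, you are measuring between the fibers, away from nuclei and with almost no load, and field stimulation activates a healthy ventricular cell nearly synchronously. Regional differences of roughly a few hundredths of a micrometre are plausible, which is small beside a 0.2 μm twitch. To change your conclusion, placement would have to produce a much larger bias in the same direction across fifteen cells. That is unlikely with the box clear of the contact points.

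The other consideration is whether the analysis resolves the change. At about 0.41 μm per pixel, you have 4.4 pixels per sarcomere at rest and 3.9 at peak, both adequately sampled. The box goes from about 12.3 to 13.9 periods, which a fitted or interpolated period estimate readily distinguishes. Recording at 200 Hz also gives roughly ten to twenty frames during shortening, so you should lose very little of the peak.

You could conclude that these cells shorten their sarcomeres by about 0.2 μm, or 11%, from a resting length of about 1.8 μm. Those are reasonable values for healthy, nearly unloaded rat ventricular myocytes, and the modest scatter among five hearts supports using them as your preparation's baseline. Report them with the temperature, pacing rate and bath calcium, since all three affect the amplitude. The baseline applies to rod-shaped, quiescent cells under near-zero load, while force and loaded shortening would be separate measurements.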